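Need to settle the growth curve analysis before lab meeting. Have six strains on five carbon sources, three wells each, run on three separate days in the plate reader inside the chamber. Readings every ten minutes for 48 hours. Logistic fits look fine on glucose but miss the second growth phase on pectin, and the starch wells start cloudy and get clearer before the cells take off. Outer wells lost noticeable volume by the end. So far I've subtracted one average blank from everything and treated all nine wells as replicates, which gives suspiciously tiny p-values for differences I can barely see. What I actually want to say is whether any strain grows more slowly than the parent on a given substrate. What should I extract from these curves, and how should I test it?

I'll extract one maximum specific growth rate per well, average the three wells within each day, and compare each strain with the parent using days as replicates. That makes n three. Counting all nine wells as independent is the likely source of the tiny p-values.

First I'll plot the raw curves and replace the global blank with one for each substrate and day. Instead of fitting a logistic, I'll take the steepest slope of ln(OD) over a sliding window of one to two hours, using the same settings across strains and excluding readings near background, roughly below 0.02 to 0.05 after blanking. Lag and yield will be secondary measures.

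For pectin, I'll report each phase separately, with the first rate as the main comparison. For starch, I'll subtract a time-matched uninoculated starch blank if I have one. If only inoculated wells clear, the cells are probably digesting the starch and no blank will correct it. Then I'll fit only after clearing and call the rate provisional, or report time to a fixed OD above the minimum, which also reflects lag. Confirming a starch difference would take plate counts or a rerun on fully dissolved starch.

Evaporation matters most late, so I'll favor early windows and repeat the analysis without the outer wells. Any strain that sat only on the edge needs a rerun, with shuffled positions and a water-filled perimeter.

For each substrate, I'll fit log(rate) against strain with day as a blocking factor, then use two-sided Dunnett comparisons with the parent. For an overall claim that any strain is slower anywhere, I'll instead apply Holm's correction across all the comparisons.

The lab meeting slide will show each rate as a percentage of the parent's, with three daily points and a 95% confidence interval. A nonsignificant result won't prove equal growth, but an interval of 95 to 104% would rule out much of a defect.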